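When does an experiment begin for the thing being measured? Consider Arabidopsis seedlings waiting in small wells before their daily rhythms are recorded in darkness. Every plate gets the same recording, yet those that wait a few extra days give weaker, later rhythms. Nobody knows whether confinement, age or something else is responsible.

Or consider a primate retina, tested with faint flashes in the dark. Show it some background light, restore the darkness, and certain cells can answer the same flash more strongly, probably because the light has loosened a brake in the circuit. In both cases, the reading depends on something that was over before the measurement started.

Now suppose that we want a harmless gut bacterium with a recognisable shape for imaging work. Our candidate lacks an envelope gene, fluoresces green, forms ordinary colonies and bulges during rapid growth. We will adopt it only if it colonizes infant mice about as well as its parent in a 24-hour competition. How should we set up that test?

Here too, living material has a life before the assay, and we haven't specified it. Hours in the flask correspond to days in the wells, or to the earlier light. But notice that history lowered one reading and raised the other, so analogy won't give us a direction. That takes a fact about bacteria: some shape mutants look normal in stationary phase. They may then withstand early stresses in the gut, although that explanation is unproven. We could approve a strain that fails whenever someone doses growing cells.

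An overnight inoculum can conceal a large colonization defect, and simply fixing one history could conceal it every time. So run two competitions, one with both strains stationary and one with both exponential. Image each inoculum, and match doses by plating, since bulging cells can distort optical density. Correct each recovered strain ratio by its own input ratio. Accept the candidate as an equal colonizer only if both indices are near one.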